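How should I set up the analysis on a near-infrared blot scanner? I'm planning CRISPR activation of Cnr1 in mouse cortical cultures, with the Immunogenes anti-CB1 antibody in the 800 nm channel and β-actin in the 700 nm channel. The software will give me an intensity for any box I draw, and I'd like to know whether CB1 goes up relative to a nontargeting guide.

With this antibody, activation raises a faint 45 kDa band about two- to fivefold, while the dominant 33 kDa band shows no clear change. Boxing only the bright one would suggest failure, and boxing both together would dilute the response. Results vary between labs, so check your own lysates. Use twofold dilutions to find each band's linear range, then draw one box per band. Divide each signal by β-actin and then by that band's mean normalized control value. Report both fold changes, trying 45 kDa first as your main readout.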